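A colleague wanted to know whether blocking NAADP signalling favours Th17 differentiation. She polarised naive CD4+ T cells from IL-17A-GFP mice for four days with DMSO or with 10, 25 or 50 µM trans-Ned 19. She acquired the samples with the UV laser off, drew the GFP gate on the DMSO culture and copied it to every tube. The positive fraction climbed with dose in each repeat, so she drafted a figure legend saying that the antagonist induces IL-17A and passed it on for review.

The legend is premature. Trans-Ned 19 is fluorescent and can add signal to the GFP channel even with the UV laser off. Negative cells then drift over a DMSO gate, further at each dose and in every repeat, so her tidy trend cannot distinguish induction from background. The evidence for this comes from one laboratory, and she needs to measure the shift on her own cytometer.

She should repeat the experiment with wild-type cells given DMSO and all three concentrations, matching polarisation, exposure time, washes and acquisition settings. The essential change is to give each dose its own gate. She should place it at the 99.5th percentile of the wild-type cells at that concentration and apply it only to the corresponding reporter culture.

Applying her old gate to the treated wild-type cells will also give the false-positive fraction, f. Provided true positives clear that gate, (observed − f)/(1 − f) should roughly match her new frequencies. Real induction can coexist with background, so any remaining increase deserves confirmation by ELISA and with another antagonist, such as BZ194.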